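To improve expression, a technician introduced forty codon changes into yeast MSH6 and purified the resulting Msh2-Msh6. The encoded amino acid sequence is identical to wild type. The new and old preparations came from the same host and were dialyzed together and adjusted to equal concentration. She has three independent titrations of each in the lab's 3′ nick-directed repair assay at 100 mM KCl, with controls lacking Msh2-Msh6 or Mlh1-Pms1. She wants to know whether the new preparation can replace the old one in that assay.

A repair signal arises when Msh2-Msh6 recognizes the mispair and activates Mlh1-Pms1, after which excision and resynthesis correct the nicked strand. The measured product is the sum of this activity and a background that forms without Msh2-Msh6.

When an amino acid change weakens activation, 100 mM KCl can conceal the loss, and judging proficiency calls for repair and nicking at more than one matched salt concentration. Here the codon changes leave the protein sequence untouched. There is no mutant protein for the buffer to rescue, and the question concerns a wild-type reagent under the conditions in which it will be used. The ordinary comparison in one buffer is right, and it follows in five steps.

First, band intensity scales with the amount of DNA loaded. Dividing product by the total DNA signal in its lane removes that factor and gives the repaired fraction, F.

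Second, write F = B + A, where B is background and A is repair attributable to the added complex. The lane without Msh2-Msh6 supplies B, so A = F − B. The lane without Mlh1-Pms1 should lie near background, confirming that the intended pathway generates the product.

Third, A stops increasing when substrate or another component becomes limiting. Unequal preparations can share a plateau, so she should compare points on the rising part of the titrations.

Fourth, equal doses of these stocks deliver equal volumes of the same buffer, leaving the preparation as the only variable. Its relative activity at each dose is therefore R = (F for new − B)/(F for old − B).

Fifth, she should calculate R within each experiment, which limits the influence of day-to-day variation, and then take the mean and spread of the three values.

If R is close to one, within the lab's usual variation between batches, she can switch stocks. If it is clearly lower, she should check concentration, purity and handling. Her existing titrations are the appropriate data for that decision.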